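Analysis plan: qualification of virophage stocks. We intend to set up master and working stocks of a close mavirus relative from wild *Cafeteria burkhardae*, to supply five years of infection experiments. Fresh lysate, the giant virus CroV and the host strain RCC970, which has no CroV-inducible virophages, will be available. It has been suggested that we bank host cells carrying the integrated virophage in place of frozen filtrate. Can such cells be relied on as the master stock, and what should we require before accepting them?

Frozen filtrate would leave us with nothing infectious, and reinducing the wild strain gives a changing mixture of virophages. Carrier cells work for a range of close mavirus relatives, provided that the isolate integrates, responds to CroV and is plentiful enough to clone. Years of storage might still impair recovery, so acceptance will be followed by periodic retesting.

We will filter fresh lysate twice at 0.22 µm and inoculate RCC970 without CroV. After a week of transfers, cultures with 0.1–0.3 virophage copies per host genome will be diluted to 0.3 cells per well. Clones positive for virophage polymerase B will be cryopreserved.

Working stock will come from thawed cells infected with CroV at a multiplicity of infection (MOI) of 0.01–0.1. We will filter at 90% cell death or more, then amplify once in unmodified RCC970, with virophage at MOI 0.01 or lower and CroV at 0.1.

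Acceptance requires replicate recoveries with the expected sequence, multiplication only alongside CroV, and no virophage from CroV-infected unmodified host. We will maintain a live source until a frozen vial passes.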